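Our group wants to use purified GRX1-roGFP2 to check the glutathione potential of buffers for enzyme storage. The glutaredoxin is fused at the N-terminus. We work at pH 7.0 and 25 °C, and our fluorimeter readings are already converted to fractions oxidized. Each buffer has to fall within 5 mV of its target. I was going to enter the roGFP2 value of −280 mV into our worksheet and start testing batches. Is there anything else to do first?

Enter −290 mV instead, giving E = −290 + 12.85 ln[f/(1 − f)] for oxidized fraction f. With −280 mV, every batch would read about 10 mV too oxidizing, which is twice your tolerance. Glutaredoxin's catalysis cannot shift an equilibrium, but fusing it on modifies the sensor itself. Because this value is not widely confirmed, measure it before approving batches. Equilibrate fused and free roGFP2 for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0 (standard potential −323 mV), and fit each midpoint. Trust a reproducibly more negative value for the fusion.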